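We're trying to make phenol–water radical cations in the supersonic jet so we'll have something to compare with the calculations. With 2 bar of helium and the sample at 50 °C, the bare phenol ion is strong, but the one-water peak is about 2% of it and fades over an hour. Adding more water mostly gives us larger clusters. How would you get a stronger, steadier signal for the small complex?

My best bet is that your water supply is running down, especially if it shares the heated phenol reservoir. Give it a separate bubbler at 0 to 5 °C and dilute that flow with dry helium until the two-water peak is small. Then try 3 to 4 bar, or neon, and rescan the valve delay.

If bare phenol fades too, suspect condensation and keep the nozzle 10 to 20 °C hotter than the sample.

The 2% may also reflect detection. With resonant ionization, tune to the complex's origin near 277.8 nm, rather than phenol's at 275.1 nm. Lower the pulse energy, and if possible use a second colour near 355 nm to limit fragmentation. With electron impact, reduce the electron energy. Optimize on absolute counts at m/z 112.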